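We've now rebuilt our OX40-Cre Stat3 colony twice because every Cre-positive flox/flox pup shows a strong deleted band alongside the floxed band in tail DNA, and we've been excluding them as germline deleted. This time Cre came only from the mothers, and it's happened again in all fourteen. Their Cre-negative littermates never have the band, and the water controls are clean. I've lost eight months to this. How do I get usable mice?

You very probably have usable mice already, so keep all fourteen. The OX40-Cre knock-in recombines extensively in healthy epidermis and hair follicles, so tail DNA would be expected to give a strong deleted band from keratinocytes and a floxed band from dermis and cartilage. Rebuilding the colony won't change that. An allele deleted in a parent's germline should also reach Cre-negative pups, and yours never have it.

To confirm, sort B cells from the blood of a few pups and run the same PCR, using activated CD4 cells as a positive control. Little or no deleted product in B cells rules out an inherited deletion. Roughly half deleted alleles by qPCR would suggest inherited or early embryonic recombination. If that is ambiguous, cross a female to wild type: a true flox/deleted mouse passes the deletion to about half its Cre-negative offspring.

Keep breeding Cre-positive flox/flox mothers to Cre-negative flox/flox fathers, since this driver often recombines in the male germline, and stop excluding Cre-positive pups on the tail band alone. Continue screening Cre-negative littermates, where that band does indicate germline deletion. Confirm the knockout by STAT3 staining or blotting after four to six days of CD4 activation.

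Floxed alleles differ in sensitivity, so check deletion in sorted keratinocytes too. Until then, treat these mice as combined T cell and keratinocyte knockouts, since losing Stat3 in epidermis affects hair cycling and wound healing. If you study skin or its draining nodes, separate the two effects by transferring their marrow into irradiated Cre-negative hosts, or their purified T cells into Rag-deficient hosts.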